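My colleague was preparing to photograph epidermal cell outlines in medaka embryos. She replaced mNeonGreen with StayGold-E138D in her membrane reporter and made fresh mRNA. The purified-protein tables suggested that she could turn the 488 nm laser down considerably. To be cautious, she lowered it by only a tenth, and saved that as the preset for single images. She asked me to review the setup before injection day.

Her margin does not protect against underexposure, because purified brightness omits folding, maturation and persistence in tissue. From membrane-targeted, codon-optimised mRNA in day-old zebrafish, E138D needs roughly double mNeonGreen's power, mBaoJin needs an increase, and mStayGold needs the same. Medaka may differ. She should co-inject each of her two reporters with membrane mScarlet3 mRNA, image at identical settings, and average background-subtracted green/red ratios per embryo. Below saturation, she should divide her original power by the E138D-to-mNeonGreen ratio of those averages. E138D's strength is photostability, so bleaching is no reason to underexpose single images.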